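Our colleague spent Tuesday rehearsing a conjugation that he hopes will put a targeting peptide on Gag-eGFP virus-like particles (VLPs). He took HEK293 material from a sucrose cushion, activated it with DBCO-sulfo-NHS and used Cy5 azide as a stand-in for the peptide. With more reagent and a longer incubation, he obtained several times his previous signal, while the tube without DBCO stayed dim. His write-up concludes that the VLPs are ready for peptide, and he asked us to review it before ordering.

The write-up shows DBCO-dependent attachment, but it does not identify the particles that reacted. Cushions also collect extracellular vesicles, which can take nearly all the label despite sharing the VLPs' parent cells. Even after optimisation, only a few percent of VLPs may be visibly labelled.

Before ordering, he should check whether vesicles account for his signal. Nanoparticle tracking gives their fraction as f = 1 − eGFP count/scatter count. He should then label vesicles from a mock transfection, matching culture history, vesicle concentration and reaction conditions. With E as their dyes per particle and M as his preparation's mean, both corrected for the no-DBCO blank, dyes per VLP equal (M − fE)/(1 − f). A value within propagated replicate error of zero gives no evidence of VLP conjugation.

Because mock vesicles may differ from co-produced ones, he should also image both colours and report the share of eGFP spots with Cy5 within about 200 nm. If both checks implicate vesicles, we advise using them as the carrier or testing genetic display of the peptide.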